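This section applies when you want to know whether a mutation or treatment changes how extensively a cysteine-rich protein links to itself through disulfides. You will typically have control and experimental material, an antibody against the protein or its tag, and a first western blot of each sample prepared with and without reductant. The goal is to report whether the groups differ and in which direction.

Inspect the non-reduced lanes first. If they contain a measurable mixture of monomer and oligomer, quantify them directly. If all are essentially oligomer, do not report "no difference." A subunit attached by one disulfide stays in an oligomer just as one attached by several does, and complete reduction releases both. Compare under partial reduction, which should release lightly attached subunits first.

1. Lyse without reductant and include N-ethylmaleimide, starting at 100 mM. This limits disulfide formation during extraction and may itself reveal monomer.
2. Divide every lysate among SDS buffers giving 0, 1, 4, 10 and 30% final β-mercaptoethanol. This is the decisive step. The series is an untested starting point, but keep its upper end, because the customary 4% may only partly reduce such a protein.
3. Match protein concentration, time in reductant and heating, such as ten minutes at 98°C, since each affects how far reduction proceeds.
4. Load the groups beside each other at each dose. Separate the non-reduced pair from the others with a reductant-free negative control, because reductant diffuses. With a ladder, this takes twelve lanes. If space is short, keep intermediate doses ahead of replicates.
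5. Transfer the whole gel, wells included, so that large species are counted. Calculate oligomer/(monomer + dimer + oligomer) for each lane.
6. Confirm that oligomer gives way to monomer as dose rises and that the groups keep their order across informative doses. Pairs that are both all oligomer or both all monomer cannot rank crosslinking. Estimate expression from the highest dose only if the oligomers collapse.
7. Fix a dose at which the control clearly shows both forms, and repeat with independent preparations, since the evidence for this approach is limited.

Report the outcome as resistance to reductant, an indirect indicator of crosslinking that does not give the oligomer fraction in living cells. Establish the dose again for each construct or extraction method.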